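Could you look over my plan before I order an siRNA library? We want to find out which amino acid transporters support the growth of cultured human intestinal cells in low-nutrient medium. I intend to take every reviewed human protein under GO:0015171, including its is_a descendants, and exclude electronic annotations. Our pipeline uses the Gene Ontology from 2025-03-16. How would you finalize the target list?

Remove GO:0004970 and all its descendants from your term list, and vet the other terms before you pull any genes. That branch describes glutamate-gated ion channels, which your release wrongly classifies as amino acid transporters. They respond to glutamate by letting inorganic ions through. Excluding electronic annotations will leave them in, since the fault is in the hierarchy and their annotations are sound.

Humans have 18 ionotropic glutamate receptor genes, so they might take up a tenth to a fifth of your library. That is only an estimate, and comparing the lists before and after removal will give you the real figure.

Make a sheet with one row per term, showing its definition and directly annotated genes. Accept a contributing term only if it entails amino acid passage across a membrane. Trace any failure upward and exclude its branch at the bad link.

Next, query unpropagated annotations with the accepted terms, keeping any gene that has valid transport support of its own. Before ordering, sort by family. The GRIA, GRIK, GRIN and GRID receptors should be missing, while carriers such as SLC1A5 and SLC7A5 should still be there.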